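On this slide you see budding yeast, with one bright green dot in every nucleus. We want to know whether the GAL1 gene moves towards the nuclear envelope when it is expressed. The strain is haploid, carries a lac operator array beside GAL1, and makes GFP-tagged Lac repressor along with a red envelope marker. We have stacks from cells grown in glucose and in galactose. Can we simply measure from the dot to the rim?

Ask what the dot is made of. If it were an RNA FISH signal, we would need DNA FISH in the same cells before calling it the gene, because transcripts can gather into one convincing spot far from their source. Here, though, Lac repressor binds operator DNA right beside GAL1. The dot goes wherever the locus goes, whatever becomes of the RNA. So yes, we measure as usual. Find each dot's centre, take its shortest three-dimensional distance to the envelope, and compare the distributions between the two sugars.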